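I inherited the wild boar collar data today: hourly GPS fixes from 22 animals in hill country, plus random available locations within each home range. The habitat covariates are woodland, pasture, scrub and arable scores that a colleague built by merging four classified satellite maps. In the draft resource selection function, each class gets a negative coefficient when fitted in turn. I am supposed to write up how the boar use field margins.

Can boar really avoid everything? Those merged scores reflect agreement among the four maps as well as cover, so the animals may simply frequent places where the maps conflict.

Before mentioning margins, I'll map the largest score per pixel across all land classes, fitted or not, leaving out open water. Then I'll set it beside predicted selection and compare used with available locations.

If favoured places have unusually low maxima, I can only say that boar select ground of uncertain cover. Establishing that it contains margins would take independent aerial photographs or a visit.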